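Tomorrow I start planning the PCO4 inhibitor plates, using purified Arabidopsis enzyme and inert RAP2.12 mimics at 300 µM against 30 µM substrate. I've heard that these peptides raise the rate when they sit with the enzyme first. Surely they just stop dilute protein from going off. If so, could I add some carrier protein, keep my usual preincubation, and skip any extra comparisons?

Thinking it through, I'm treating a possibility as a fact. The severalfold rise over held enzyme is real, but protection is only one explanation, and a shift into a more active conformation is the probable one. If that is happening, stabilizing the enzyme could leave me with the same plate of apparent activators. My usual control waits too, so it couldn't tell me why.

I need enzyme assayed the moment it's diluted, with and without mimic. If my held control drops and the preincubated sample only gets near fresh enzyme, protection accounts for the gain. If that sample tops both fresh rates and the held control, I'm looking at evidence for activation.

I also need mimic delivered with substrate, where the gain should be below twofold or absent. Running that beside preincubation, each over its own vehicle, will show whether order really makes the difference.

I'll do this with three mimics and an unrelated peptide, then fix any decay I find. If the rise survives, I'll try simultaneous addition and keep separate preincubated wells for slow binders.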